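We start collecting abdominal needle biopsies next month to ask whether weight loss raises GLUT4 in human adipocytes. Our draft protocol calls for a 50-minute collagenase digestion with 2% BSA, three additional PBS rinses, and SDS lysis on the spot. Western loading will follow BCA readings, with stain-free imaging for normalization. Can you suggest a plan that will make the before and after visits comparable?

Use albumin-free solutions at both visits, beginning with the digestion itself. Your added rinses will not dependably clear BSA. Whatever remains displaces cellular protein from each load, so differing residues could imitate or conceal a weight-loss effect. It can also generate a band easily misread as GLUT4.

Keep three rinses and prompt lysis. Before enrollment, run a practice biopsy half with BSA and half without, checking cell yield and probing for BSA. Recovery should be similar, but the evidence is too sparse to assume so.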